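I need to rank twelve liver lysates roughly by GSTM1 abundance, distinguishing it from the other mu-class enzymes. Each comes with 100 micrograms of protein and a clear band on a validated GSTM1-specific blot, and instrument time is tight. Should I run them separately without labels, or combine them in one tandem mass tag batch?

Combining samples to measure one of several similar proteins gives me pause, because signals read together can bleed into each other and make an empty sample look occupied. A channel lacking GSTM1 can show nearly all its peptides, probably through co-isolation and reporter interference. Even separate runs can give negatives a few unique peptides.

But a false presence call requires a sample that lacks the protein, and the blots establish it in all twelve. I have no negatives to mistake for positives, and no absence threshold to set.

I'll take the single batch, which saves instrument time and measures the same peptides across all lysates. I'll label equal amounts, normalise as usual and rank by the reporter intensities of GSTM1-exclusive peptides.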